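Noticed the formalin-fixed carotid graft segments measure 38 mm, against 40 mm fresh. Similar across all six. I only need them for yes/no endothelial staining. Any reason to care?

No, that's 5% shrinkage, which is ordinary for formalin-fixed vascular tissue and won't affect a yes/no endothelial stain. Go ahead as planned, and if you report the lengths, just say whether they were fresh or fixed.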